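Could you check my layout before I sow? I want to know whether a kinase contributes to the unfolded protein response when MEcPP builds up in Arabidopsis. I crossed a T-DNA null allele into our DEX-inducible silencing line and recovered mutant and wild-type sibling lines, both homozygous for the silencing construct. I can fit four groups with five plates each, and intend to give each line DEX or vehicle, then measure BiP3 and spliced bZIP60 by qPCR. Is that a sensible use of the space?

Keep the four groups you propose, including both vehicle baselines. I would advise differently if you were controlling the kinase with estradiol, because that chemical can reduce these MEcPP-induced markers even in plants lacking an estradiol-responsive construct. In that case, the parental line given DEX and estradiol would take priority over unstressed plants. Your kinase is removed by a null allele, so there is no second inducer to account for.

Grow the sibling lines together, randomize plate positions, and treat and harvest them on one schedule. Count each plate as one biological replicate. Confirm that silencing and MEcPP accumulation are similar in the two backgrounds, since crossing in a T-DNA can sometimes weaken another transgene's expression.

Express each marker as reference Ct minus marker Ct. From the group means, calculate (mutant DEX − mutant vehicle) − (wild-type DEX − wild-type vehicle). Fit a two-way ANOVA and report this interaction with its confidence interval. A clearly negative value means induction is weaker in the mutant, while the vehicle groups show whether resting expression also differs.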